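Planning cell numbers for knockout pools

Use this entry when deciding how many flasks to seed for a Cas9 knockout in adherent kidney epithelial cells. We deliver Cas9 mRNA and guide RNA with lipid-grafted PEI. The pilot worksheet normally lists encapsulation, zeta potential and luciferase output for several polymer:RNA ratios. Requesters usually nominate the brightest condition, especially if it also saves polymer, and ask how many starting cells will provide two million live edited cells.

1. Obtain diameters before assuming any survival rate. Size complexes at about two, four and eight times the binding threshold, at fixed RNA dose and the production incubation time. Low ratios can aggregate even with almost complete encapsulation and a charge above +40 mV.
2. Flag micron-sized preparations. They probably sediment onto cells, so the brightest, most economical condition may also kill the most.
3. Prepare flagged ratios again at about pH 5.4, with buffer-only and polymer-only controls. Because polymer dose is unchanged, shrinkage accompanied by better survival points to aggregation. This is not proof, as pH can affect other properties.
4. Measure editing and live-cell recovery for the dispersed preparations. A large luciferase advantage may bring little extra editing. Favor a higher ratio over acidic mixing initially, since acid can reduce editing substantially.
5. Calculate cells to seed as 2,000,000 divided by the product of edited-cell fraction and live cells harvested per cell seeded, then divide by cells seeded per flask. Use your own measurements, because the supporting evidence covers few cell types and excess polymer can also lower recovery.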